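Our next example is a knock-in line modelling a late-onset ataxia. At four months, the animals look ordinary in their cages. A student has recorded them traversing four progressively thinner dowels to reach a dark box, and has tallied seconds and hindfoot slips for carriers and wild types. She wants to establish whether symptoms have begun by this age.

Her tallies leave out how each animal got across. Hugging the dowel and shuffling along can preserve speed, and might reduce opportunities to slip. With genotypes hidden, she should sort all attempts into upright walking, crawling and failure, then calculate the proportion each mouse walked, counting failures as attempts. Only then should she interpret seconds and slips, separately for each style. Every dowel needs its own comparison, since early trouble may surface solely at intermediate thicknesses or on the finest. This masking varies between laboratories, so she should test for it by timing crawls against walks on one dowel.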